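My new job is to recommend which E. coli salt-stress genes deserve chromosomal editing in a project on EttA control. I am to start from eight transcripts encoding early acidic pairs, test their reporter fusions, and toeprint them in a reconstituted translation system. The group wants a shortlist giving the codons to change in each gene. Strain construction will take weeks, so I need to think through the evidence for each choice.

Above all, I must put a 5 µM EttA-EQ2 lane next to buffer and active EttA. In purified E. coli reactions, this ATPase-deficient mutant shows responsive motifs that leave no trace without the factor. Even active EttA fails to show the one in aceB. With only the usual pair of lanes, I could cross off a gene that we ought to edit.

The reporters will tell me which transcripts to map, since some early acidic pairs confer hardly any EttA dependence. Meanwhile I will prepare EQ2, keeping expression repressed until I have enough cells because it halts their growth.

Each responder needs a matching template with both acidic residues converted to Asn or Gln. EQ2 also freezes ribosomes at initiation on templates without the motif, so an extra band alone cannot justify building a strain.

I will pilot one matched pair. Both templates get buffer, 5 µM EttA and 5 µM EQ2 in separate PURExpress ΔRibosome reactions, with mRNA at 1 µM and EttA-free ribosomes at 2 µM. After 15 minutes at 37 °C, I will perform primer extension and run the products with a sequencing ladder and a thiostrepton start marker.

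A band counts only if the neutralised template loses it, although it may sit a codon to one side of the acidic residues. Where buffer supplies that band and EttA removes it, later runs can do without EQ2. Everywhere else the mutant stays. If I see nothing except initiation, I will first lower its dose, using aceB to check that a known site is detectable, since I cannot assume that this adjustment helps.

The edited strains will test whether these sites matter in salt-stressed cells. I will shortlist genes whose band and reporter response both vanish on neutralisation, and keep unmapped responders as the second round of candidates.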